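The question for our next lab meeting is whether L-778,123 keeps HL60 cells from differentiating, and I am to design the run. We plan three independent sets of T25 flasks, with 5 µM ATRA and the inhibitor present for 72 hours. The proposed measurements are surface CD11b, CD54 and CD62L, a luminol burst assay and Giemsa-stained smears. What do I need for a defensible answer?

I should add RT-qPCR for ITGAM, ITGB2 and JAML, plus flasks exposed for only the first 24 hours. With the inhibitor present throughout, the surface markers and burst will be low and the nuclei unsegmented, yet those genes will be strongly induced. The proposed panel would miss a running granulocytic program in every replicate.

Each set needs six flasks. Four supply Day 3 RNA and the planned assays: untreated, inhibitor alone, ATRA with vehicle, and ATRA with inhibitor. The other two get 5 µM ATRA, with or without inhibitor, and are washed into medium free of both at 24 hours. That makes eighteen flasks altogether.

The washed pair matters because mRNA cannot demonstrate function. By Day 3, cells released from the drug develop surface markers and a working burst, which I will compare with the ATRA-only pulse. Their nuclei stay unlobulated, since the drug disrupts an early remodeling step separable from differentiation.

I will order the primers, schedule the wash, and present the smears as a distinct nuclear phenotype.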